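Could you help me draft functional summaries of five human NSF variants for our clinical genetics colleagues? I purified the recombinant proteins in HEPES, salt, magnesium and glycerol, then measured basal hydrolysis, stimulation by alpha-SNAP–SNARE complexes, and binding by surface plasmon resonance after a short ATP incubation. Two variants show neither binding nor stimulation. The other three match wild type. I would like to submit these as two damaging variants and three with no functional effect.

Please hold all five summaries until you have compared protein purified with and without ADP. Your buffer contained no nucleotide, and what an AAA-ATPase experiences during purification can determine how a mutation appears afterwards. The two negatives might be capable of binding, and the three apparently normal variants might have concealed defects. A short ATP incubation does not guarantee a reset. Your two assays also used the same stocks, so their agreement cannot settle this.

Begin with a pilot on wild type and one variant, because the supporting evidence covers only one enzyme and one ADP concentration. Then take the whole set through this plan.

1. Split each batch of cells, including wild type, before breaking them. Keep your present buffers for one portion. For the other, include 1 mM ADP from lysis through the last column, leaving magnesium and everything else unchanged.
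2. Determine concentrations and yields with a dye assay, since ADP interferes with UV readings. Recovery that improves with ADP is a warning, although abundant protein can be affected too.
3. Divide the stock's ADP concentration by its assay dilution. At fiftyfold, you carry over 20 µM, so bring every reaction to that level to separate inhibition from history.
4. Measure specific activity alone and with saturating partner. Give both values beside their ratio, because weak fold stimulation may just reflect a high baseline.
5. Repeat the sensor runs on both preparations with ATP matched between sample and running buffer. Inspect dissociation for failure to release.
6. Replicate with independent purifications, always using wild type from the corresponding condition.

Tell your colleagues which defects persist in both preparations. Where results differ, supply both, with wording such as "did not bind when purified without nucleotide". We cannot assume either preparation reflects a patient's cells, so seek a cellular test, and examine folding, assembly and bound nucleotide before suggesting a mechanism.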